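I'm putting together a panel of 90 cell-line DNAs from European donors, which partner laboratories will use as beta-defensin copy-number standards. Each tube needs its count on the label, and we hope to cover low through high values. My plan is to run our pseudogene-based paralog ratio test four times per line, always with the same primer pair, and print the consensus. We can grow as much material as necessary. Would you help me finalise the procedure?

Assign the label values by multiplex ligation-dependent probe amplification (MLPA). Your four runs would all share one blind spot: a copy with a primer-site variant can fail to amplify, leaving a well-behaved integer exactly one too small. For this test and ancestry, that happens in roughly 10% of calls, especially at the high end. A mislabelled standard would pass its error on to your partners.

1. Prepare extra DNA, and allow for a slower, costlier assay.
2. Use 10 probes inside the beta-defensin cluster and 25 single-copy reference probes. Sampling many sites is what recovers the lost copy.
3. Divide the panel into batches of 30–50, adding reference DNAs with 2, 4, 6 and 8 copies to each.
4. Normalise to the reference probes, calibrate with the known DNAs, and cluster the results at a likelihood threshold of 0.6.
5. Repeat any line that cannot be called. Do not settle it by single-marker quantitative PCR, which is also liable to read low.
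6. Describe lines with only a ratio result in the style "7 detected, 8 not excluded". Never increase a value just because it might be short.

Your partners may want to keep single-pair tests of their own. Experience suggests that a second ratio test also drops copies, so ask them to compare about 50 confident calls, including high ones, with MLPA. They should put known-copy references through both assays and rerun disagreements. If some samples stay lower by their test, they have found undercounting, with the reason still open, and should move to multi-marker calls throughout. A clean comparison still leaves room for up to about 6% low calls. They can continue if that is acceptable, reporting copies detected.

Your existing test remains suitable for tracking precision on one control DNA. For the panel, ship only the tubes whose counts MLPA has confirmed.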